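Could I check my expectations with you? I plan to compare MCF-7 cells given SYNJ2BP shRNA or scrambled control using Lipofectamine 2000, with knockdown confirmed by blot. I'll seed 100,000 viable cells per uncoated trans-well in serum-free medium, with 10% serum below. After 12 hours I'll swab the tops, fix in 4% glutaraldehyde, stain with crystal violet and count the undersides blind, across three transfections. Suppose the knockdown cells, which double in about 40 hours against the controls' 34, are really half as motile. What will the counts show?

An MCF-7 cell arrives in the insert rounded from detachment and newly deprived of serum. It spends the first few hours settling and attaching, while serum diffusing through the pores gives it a direction. Only then can it spread, find a pore and squeeze through, assuming the usual 8 µm size. Its knockdown should easily persist until fixation, and because equal numbers of viable cells are seeded, earlier differences in growth or transfection survival have largely been reset.

The cell might also divide, letting faster growth masquerade as movement. At the stated rates, controls would multiply by 2^(12/34), or about 1.28, and knockdown cells by 2^(12/40), or about 1.23. The ratio is 0.96, so growth would turn a true ratio of 0.50 into about 0.48. Even that probably overstates the effect, since a freshly replated cell in little serum cycles slowly. To produce a twofold difference alone, the controls would need a whole extra doubling within 12 hours.

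The other concern is that the cell may never cross. MCF-7 cells are cohesive and weakly motile, so most will still be on top when the swab arrives. This would spoil the comparison if counts approached the background of cells missed by swabbing. However, even 0.5% crossing would give 500 cells per control membrane, enough to resolve a halving if the membrane is counted widely. Low passage also keeps the upper population from being depleted, so arrivals should roughly track motility.

The knockdown undersides should therefore show about half as many cells as the controls, probably with modest absolute numbers in both. The growth difference lowers the ratio by only about two percentage points, and the plan can stand as written.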